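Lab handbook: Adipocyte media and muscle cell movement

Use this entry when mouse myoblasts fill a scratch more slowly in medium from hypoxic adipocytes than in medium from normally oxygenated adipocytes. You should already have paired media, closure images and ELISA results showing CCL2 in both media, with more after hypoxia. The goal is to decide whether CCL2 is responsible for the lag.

1. Aim to bring CCL2 back to its normal level. If myoblasts rely on that baseline, saturating antibody will keep them slow and make CCL2 look irrelevant.
2. Set up scratches with no antibody and with doubling doses from 0.125 to 2 µg/mL, shifting the range for potency and CCL2 load. Wider steps can skip the useful window, and datasheets describe only blockade.
3. Put every dose and its matched isotype into both media. Slowing in normal medium, with an inert isotype, warns that you are removing signal the cells need.
4. Divide the closure gained over isotype in hypoxic medium by the gap between the two isotype groups. This measures true recovery, whereas two antibody-treated groups can match simply because both are suppressed.
5. Keep the smallest dose giving nearly complete recovery without slowing normal-medium wells. Confirm it and its neighbors on fresh batches, because CCL2 content varies.
6. Add graded recombinant CCL2 to normal medium to check that excess really slows myoblasts. The reasoning comes from sparse trophoblast evidence and may not carry over.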